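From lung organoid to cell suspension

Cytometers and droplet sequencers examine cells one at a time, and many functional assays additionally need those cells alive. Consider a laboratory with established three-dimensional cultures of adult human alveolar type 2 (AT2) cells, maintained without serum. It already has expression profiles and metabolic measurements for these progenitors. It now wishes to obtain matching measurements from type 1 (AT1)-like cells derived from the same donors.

A differentiation protocol for this purpose should be judged by the living cells it delivers. Judged by staining alone, the winner would be LATS inhibition combined with withdrawal of Wnt activators and growth factors, which abolishes SFTPC and strongly induces AT1 markers. That suits fixed or lysed material. However, the organoids can end up small, vacuolated and resistant to digestion, so the few cells released may mainly report injury.

The remedy is to inhibit LATS while leaving the expansion medium complete. Strongly AGER-positive cells then arise among AT2 cells in organoids that go on growing.

Following roughly ten days of expansion, introduce the inhibitor with CHIR99021, growth factors and routine inhibitors all still present. A provisional choice, taken from other protocols, is 10 µM TRULI. Renew this medium every two or three days for a week. The organoids will look darker and denser, and some will stick to the dish.

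To harvest, break the domes apart in TrypLE, about 1 mL for each well of a six-well plate, and hold at 37°C. Triturate and view at four-minute intervals, stopping once single cells predominate. The few minutes used for routine passaging may be far too short, and thirty can be necessary. Quench in 10 mL of cold wash medium, pellet for five minutes at 400 × g, and rewash to clear any matrix. Distinguish AT1-like cells by AGER. For mitochondrial work, warm cells before dye loading and verify that they respond to an uncoupler.

The product is mostly an AT2-to-AT1 intermediate. Flattening calls for subsequent air–liquid interface culture on collagen I or invasin. No viability gain has been quantified, so set dose and timing by live AGER-positive singlets per spare dome. Stain undigested organoids for AGER and SFTPC to reveal cell or epitope losses. Validate sorting and metabolic assays, and test separately any fetal cultures, pluripotent-derived cultures or media lacking heregulin-1.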